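A number built from several parts understates a change when some parts stay still or move the opposite way.

Under alternating stimulation of the cerebellum, a neuron downstream may fire at two opposite points in every cycle. The standard locking score averages these timings as arrows, which cancel, so a tightly driven cell looks indifferent.

People watching their own hand and a rubber one being brushed can feel that both are theirs. A wrong-sided rubber hand weakens ownership but seems to spare the doubled touch, so averaging the two ratings blurs the effect.

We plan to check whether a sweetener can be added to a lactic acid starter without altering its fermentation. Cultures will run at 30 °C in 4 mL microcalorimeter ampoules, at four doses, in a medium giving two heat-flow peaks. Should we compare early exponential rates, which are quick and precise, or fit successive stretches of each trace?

The early rate is also a composite, so changes can disappear inside it.

| Elsewhere | In the culture |
|---|---|
| Opposite firing times cancel | Higher maximal rate offsets lower nutrient affinity |
| Touch holds while ownership falls | One metabolic phase holds while another changes |

The second match is imperfect, because the early rate omits the later phase altogether. Measuring it more precisely cannot help, and an active sweetener could pass as inert.

Choose the fits, since an additive can spare the initial rate while shifting both parameters or altering a later phase. Plot heat flow P against cumulative heat H and divide the curve at its phase transitions. Keeping H cumulative, fit each phase with P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is maximal rate, H0 is heat at nutrient exhaustion, and larger Hf means lower apparent affinity. Compare both r0 and Hf with the control in every phase.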